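A purification tag is meant to let you pull a protein out of cells without changing how it works. Yet a bulky tag on the inner tail of the A2A adenosine receptor makes signalling much less sensitive, probably by hindering a partner protein. Blocking drugs still bind normally. A modified protein can thus pass one test while failing at a job that the test never examines.

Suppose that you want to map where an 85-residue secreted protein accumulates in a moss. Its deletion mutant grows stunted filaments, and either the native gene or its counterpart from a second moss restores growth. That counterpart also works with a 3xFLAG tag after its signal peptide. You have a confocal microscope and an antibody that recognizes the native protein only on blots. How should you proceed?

The tempting shortcut is to borrow an attachment proven on a different molecule. Added bulk and charge can disturb a protein's contacts, and two proteins with the same job need not have the same room to spare. Here the tag would add about a quarter to the protein's length, and successful secretion, like the receptor's drug binding, could give false comfort. You might map a dead protein.

Among small secreted fungal proteins, an identical tag can spare one interchangeable relative and inactivate another, which still reaches the right compartment. Nobody knows why, and in moss this is a suspicion to test. Allow for total failure by building the borrowed design alongside a shorter tag and another position. Measure each one's rescue against wild type, the mutant and the untagged complement. If none works, image the functional tagged counterpart and call it a surrogate. Then check its location by blotting tissue fractions for the untagged native protein, with compartment markers and a control for broken cells.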